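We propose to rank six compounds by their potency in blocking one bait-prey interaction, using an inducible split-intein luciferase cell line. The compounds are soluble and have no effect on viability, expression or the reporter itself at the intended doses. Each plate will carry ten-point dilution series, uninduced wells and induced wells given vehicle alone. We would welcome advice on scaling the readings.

Reviewers will think first of luciferase inhibition, but these compounds leave the reporter alone. Scaling does mean trusting a reference, which distorts comparisons if it changes between samples out of proportion to the signal. In urine analysis, dividing by overall concentration creates false rises in compounds that don't dilute with the rest.

Screens across many protein pairs run that risk, because background can lag behind the product of the tag-only signals. Division overcorrects there, and scores should come from a log-log line fitted to dozens of negatives.

That problem needs differences in expression, and you have one fixed pair throughout. Use the ordinary scale, with uninduced wells as 0% and induced vehicle wells as 100%, then fit the dose-response curves and compare their midpoints.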